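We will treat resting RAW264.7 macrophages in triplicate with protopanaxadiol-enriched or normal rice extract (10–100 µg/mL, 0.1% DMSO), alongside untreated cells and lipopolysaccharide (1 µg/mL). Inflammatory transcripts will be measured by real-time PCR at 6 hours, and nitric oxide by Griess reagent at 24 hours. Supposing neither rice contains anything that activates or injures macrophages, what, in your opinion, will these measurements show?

Your extract wells differ from the untreated wells in containing DMSO as well as rice material, so the solvent is the first thing to consider. DMSO can dampen inflammatory signalling and injure macrophages, but those effects generally become appreciable at roughly 0.5 to 1% and above. Your 0.1% is several times lower and is normally well tolerated by RAW264.7 cells for 24 hours. Resting cells also have little inflammatory output to suppress. With the solvent held constant across doses, it is unlikely to shift the result, and it cannot explain a difference between the two extracts.

The extracts also remain in the medium that you mix with Griess reagent, where colour, turbidity or nitrite could add absorbance near 540 nm without any cellular response. To resemble activation, they would have to contribute the equivalent of several micromolar nitrite. That is unlikely from ordinary rice extract at 100 µg/mL or less. Background from phenol red and serum is shared across wells and is accounted for by standards made in medium, while the extract is largely removed before the RNA is purified.

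Finally, scraping, plating and changing medium can briefly stimulate these cells. All groups receive that handling, however, and its effect in settled cultures is small beside the response to 1 µg/mL lipopolysaccharide.

I would expect both extracts, at every dose, to look essentially like untreated cells. At 6 hours, transcripts such as iNOS, IL-1β, IL-6, COX-2 and TNF-α should remain near baseline, with some scatter in the barely expressed genes but no consistent dose trend. At 24 hours, nitrite should stay near the detection limit, at roughly a few micromolar or less. Lipopolysaccharide alone should strongly induce the transcripts and raise nitrite to roughly tens of micromolar, showing that the cells and assays could respond.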